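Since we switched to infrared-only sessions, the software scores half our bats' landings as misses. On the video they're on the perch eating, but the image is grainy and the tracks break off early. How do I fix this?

Most likely the dim image makes the tracker lose the bat before it reaches the perch zone. Add one or two infrared lamps aimed at the approach and perch (850 nm usually gives a brighter picture than 940), open the aperture and lower the gain. Refocus under infrared, since focus shifts, and keep exposure around 2 ms or less.

Then take a new background image and retune the detection threshold and minimum object size. Watch the detection overlay on a failed trial. If the bat flickers out, allow gaps of a few frames. If it merges with the perch, enlarge the landing zone.

Check about 20 trials against manual scores, including real misses, and rescore the affected sessions from video. If tracking stays unreliable, fit a beam break at the perch.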